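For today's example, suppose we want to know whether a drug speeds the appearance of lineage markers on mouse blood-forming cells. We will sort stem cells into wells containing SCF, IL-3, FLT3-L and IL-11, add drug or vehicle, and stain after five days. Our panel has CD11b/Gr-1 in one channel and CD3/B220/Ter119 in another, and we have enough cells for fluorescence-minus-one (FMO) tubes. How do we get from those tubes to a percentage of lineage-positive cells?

Every dot on your plot is built from several sources of light. The cell glows a little by itself, other dyes spill into the detector, and antibodies attach to their targets. Sometimes antibodies also attach where there is no target. An FMO shows you the first two sources. It tells you nothing about the binding of the antibodies you left out.

When does that gap cause trouble? Think of mouse marrow kept for weeks in IL-3. Mast cells accumulate, and starting from lineage-depleted marrow they can be the majority in about a fortnight. They can bind antibodies nonspecifically, producing a broad, dim cloud that an FMO gate calls positive. For such a culture, you would run the panel with matched isotype controls in the channel of interest, and gate above that tube's dim cloud wherever it exceeded the FMO.

Now look at what is in our wells. We have IL-3, certainly, but we begin with sorted stem cells and stop on day five. Those cultures have no mast cells yet, even at a week, so this artifact is absent. We would expect an isotype tube to agree with the FMO, and we can proceed in the ordinary way.

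First, prepare single stains and set the compensation. Second, divide cells from each condition into a full stain and two FMOs, one lacking CD11b/Gr-1 and one lacking CD3/B220/Ter119, and handle them identically. Third, acquire them at the same settings and select live, single cells. Fourth, put each channel's boundary at the upper edge of its FMO population, so that spillover spread stays on the negative side. Fifth, check that known positives from fresh marrow fall beyond those boundaries.

Finally, count the cells that are positive in either channel, divide by all live, single cells, and multiply by 100. Use those FMO-gated percentages to compare drug with vehicle.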